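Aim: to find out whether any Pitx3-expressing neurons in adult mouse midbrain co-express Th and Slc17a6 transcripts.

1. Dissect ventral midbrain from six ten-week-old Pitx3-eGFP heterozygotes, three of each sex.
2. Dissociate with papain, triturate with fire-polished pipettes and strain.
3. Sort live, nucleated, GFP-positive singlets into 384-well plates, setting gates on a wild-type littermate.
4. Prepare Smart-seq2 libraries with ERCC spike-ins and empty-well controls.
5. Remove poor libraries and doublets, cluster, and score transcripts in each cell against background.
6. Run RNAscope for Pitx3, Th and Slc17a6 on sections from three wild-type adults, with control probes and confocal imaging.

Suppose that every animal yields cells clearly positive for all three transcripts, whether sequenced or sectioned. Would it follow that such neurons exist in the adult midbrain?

The claim at stake is one of existence, so the errors that matter are those that could create a triple-positive neuron. Losing fragile cells during dissociation or missing dim cells at the sorter would distort the frequency of such neurons, but no frequency is being claimed.

The sequenced animals differ from ordinary mice in carrying a reporter, which, as a knock-in, removes one working copy of Pitx3. Reduced dosage could plausibly alter dopaminergic identity and sustain Slc17a6 expression. However, the sections come from wild-type adults and show the same combination. Persistence of GFP after Pitx3 has switched off is no explanation either, because the Pitx3 transcript itself is scored.

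Empty wells are an imperfect measure of background, since a sorted cell can carry attached fragments of a glutamatergic neighbour that an empty well never receives. Such fragments might escape doublet filtering, and papain digestion could also disturb transcription. Neither problem arises in tissue that was never dissociated, so neither accounts for the RNAscope result.

Sections have their own weakness, in that puncta from overlapping cells can be assigned to one cell body, which control probes would not reveal. Yet these neurons are roughly 10 to 20 micrometres across, while a confocal optical section is roughly one micrometre thick, so clearly positive cells are unlikely to reflect overlap. Lipofuscin can glow in several channels, but it would also appear with the negative control probes and could not generate sequencing reads. For the conclusion to fail, separate artefacts would have to produce the same clear pattern in both methods and in every animal.

It would therefore follow, with high confidence, that some Pitx3-expressing neurons in the adult mouse midbrain contain both Th and Slc17a6 transcripts. The risk of a false positive is small because each method covers the main weaknesses of the other, and the claim requires no evidence about protein or transmitter release. The work should go ahead as planned.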